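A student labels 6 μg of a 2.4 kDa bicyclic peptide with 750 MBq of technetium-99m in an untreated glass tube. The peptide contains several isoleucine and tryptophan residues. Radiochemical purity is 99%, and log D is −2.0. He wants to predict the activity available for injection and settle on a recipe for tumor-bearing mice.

**How much should he count on withdrawing?**

He should budget for under 150 MBq before decay. Sticky regions on a few micrograms of peptide can leave more than 80% on glass, easily double a generic surface estimate. Log D reflects the whole molecule, and purity reflects only the liquid. This forecast has slender support and needs checking.

**What should he do at the bench?**

He should label 6, 15 and 30 μg in silanized tubes, plus an untreated control, with volume and heating unchanged. After counting each liquid and empty tube, he calculates recovery as decay-corrected withdrawn activity over starting activity. Treated glass and carrier should help, though perhaps incompletely.

**Would 15 μg compromise imaging?**

It might even help. That mass is 6.25 nmol, giving 750 / 6.25 = 120 GBq/μmol. Uptake can be greatest at intermediate values, probably because some unlabeled peptide covers sites elsewhere in the body before competition in the tumor dominates. He must establish his own range by biodistribution, noting the peptide mass per animal.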